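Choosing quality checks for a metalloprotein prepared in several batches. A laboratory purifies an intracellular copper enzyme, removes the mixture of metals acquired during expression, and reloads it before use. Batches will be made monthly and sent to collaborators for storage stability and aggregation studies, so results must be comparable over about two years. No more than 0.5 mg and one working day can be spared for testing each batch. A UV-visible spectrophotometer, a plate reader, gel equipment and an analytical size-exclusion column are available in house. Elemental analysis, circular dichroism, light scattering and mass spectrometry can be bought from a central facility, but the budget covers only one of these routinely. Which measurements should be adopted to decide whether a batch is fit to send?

Adopt a UV-visible spectrum, specific activity, analytical size exclusion and SDS-PAGE in house, plus a thiol check if the enzyme has free cysteines, and spend the facility budget on elemental analysis, preferably ICP-MS. Stripping and reloading is the step most likely to vary, and empty sites, wrong metals and excess copper all affect stability and aggregation. Copper can also oxidize free cysteines, which may alter aggregation even when metal content and activity are normal.

Test a thawed aliquot of the final material, with these as provisional limits:

- Record the spectrum first and reuse the sample. It gives concentration, scattering from aggregates and, if there is a visible copper band, a ratio to A280.
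- Send about 150 µg for copper, zinc, iron and nickel, with a final-buffer blank. Aim for copper within 10% of the expected stoichiometry and unwanted metals below 0.05 per site.
- Use 50 to 100 µg for size exclusion, requiring at least 95% in the native oligomer peak and under 2% aggregate. Track total area, since large aggregates can be lost on the column.
- Assay activity in triplicate with up to 20 µg, accepting results within about 15% of a reference batch. Include a copper-only control.
- Run about 10 µg on reducing and nonreducing gels, looking for at least 95% purity and no new fragments or crosslinks.
- For thiols, incubate 10 µg at 0.5 mg/ml with 3 mM fresh 5 kDa maleimide-PEG in 1% SDS, pH 7, for three hours at 37 °C, then run a gel. Each labelled cysteine shifts the band upward. Require a pattern matching protein saved before stripping, since a reloaded reference could itself be oxidized.

This takes about 0.3 mg and one day's bench work, although shipment must wait for the metal result. Store enough single-use reference and unstripped aliquots at −80 °C for the whole two years, run them alongside every batch, and finalize the limits after three to five batches. Keep the protein concentration method fixed, since both stoichiometry and specific activity depend on it.

The other facility methods are better kept for troubleshooting. Intact mass is the most useful, and worth buying once for the reference and again if thiols are lost, looking for added oxygen (+32 or +48 Da). Circular dichroism helps if activity falls despite correct metal content, and light scattering if passing batches aggregate unusually fast. Traces of seed can escape all the routine checks, so ask collaborators to include the reference in their experiments too.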